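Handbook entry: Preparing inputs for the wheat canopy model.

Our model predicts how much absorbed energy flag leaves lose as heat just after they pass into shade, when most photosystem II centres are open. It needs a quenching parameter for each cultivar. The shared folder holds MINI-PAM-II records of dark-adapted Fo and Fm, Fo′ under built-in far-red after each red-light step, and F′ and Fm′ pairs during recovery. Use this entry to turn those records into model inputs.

These records arise by reading Fo with far-red off and Fo′ with it on. Built-in far-red can brighten the measuring beam, shrinking their already small difference, so uncorrected inputs would make the model predict too little heat loss.

1. Measure an inert fluorescent standard at the recorded settings to obtain g = signal with far-red/signal without. Leaves are unsuitable because far-red alters centre closure. Check a non-fluorescent blank for additive offsets.

2. Divide all far-red readings by g to restore a common scale.

3. Subtract photosystem I fluorescence throughout, because it also masks quenching. Measure it or try values around 30% of Fo.

4. Calculate the input, open-centre non-photochemical quenching, as (Fo/Fo′ − 1) × Fm/Fo. The closed-centre value, Fm/Fm′ − 1, can differ and is no substitute.

5. For each leaf, regress Fm/F′ − 1 on Fm/Fm′ − 1, using only reopened centres. Each pair is nearly simultaneous, so the slope checks the open-to-closed ratio with little time for relaxation. Resolve any disagreement before running the model.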